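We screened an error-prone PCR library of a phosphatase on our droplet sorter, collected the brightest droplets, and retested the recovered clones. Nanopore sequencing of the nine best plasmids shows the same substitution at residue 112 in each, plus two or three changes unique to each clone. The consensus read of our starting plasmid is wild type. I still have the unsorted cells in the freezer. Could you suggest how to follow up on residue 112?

First sequence about four random clones from those unsorted cells, grown with selection only for the plasmid. A template variant too scarce to affect the consensus can take over during amplification or cloning. Its descendants pick up different extra mutations, so even a neutral change can look like nine independent discoveries.

If the unsorted clones carry the substitution, treat it as probable background and prioritize the changes that distinguish your winners. If they lack it, sequence more before claiming enrichment. Either way, test it alone in a clonally purified, verified parent before crediting it.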